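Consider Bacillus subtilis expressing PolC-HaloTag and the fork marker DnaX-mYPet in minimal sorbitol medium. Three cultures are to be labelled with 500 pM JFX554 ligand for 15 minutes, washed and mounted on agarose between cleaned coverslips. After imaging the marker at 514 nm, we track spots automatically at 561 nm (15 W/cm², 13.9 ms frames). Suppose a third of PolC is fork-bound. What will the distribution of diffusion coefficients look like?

HaloTag binds its ligand covalently, and a brief 500 pM pulse labels only a fraction of PolC, so individual molecules can be followed. Each track's steps give an apparent diffusion coefficient. Fork-bound PolC hardly moves in 13.9 ms, so its value is set mostly by localisation error: roughly 30–40 nm of error corresponds to about 0.1 µm²/s. Free PolC, a large protein confined in a narrow cell, should give roughly 1 µm²/s.

Dye stuck to the glass would also look immobile, but it would have to rival the cellular spots in number to distort the result. With so little ligand, washed cells and cleaned coverslips, that is unlikely.

Expect two overlapping populations on a logarithmic axis in all three cultures: a slow peak near 0.1 µm²/s holding roughly a third of the molecules, and a broader, larger mobile peak around 1 µm²/s. The slow share of tracks may be somewhat higher, because fast molecules blur and leave focus. Slow tracks should cluster at DnaX-mYPet foci, while mobile ones range through the cell.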